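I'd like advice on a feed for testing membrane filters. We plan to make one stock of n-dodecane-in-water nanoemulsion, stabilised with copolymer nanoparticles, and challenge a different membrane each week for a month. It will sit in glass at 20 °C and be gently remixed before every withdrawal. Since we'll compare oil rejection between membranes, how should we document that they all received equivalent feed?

Creaming would be most people's first thought, but remixing takes care of uneven withdrawals.

The harder requirement is showing that a mixture of sizes stays the same over time. Any single average can agree on two dates although the proportions of small and large members have shifted.

Here the tempting figure is the z-average from dynamic light scattering. Dodecane dissolves slightly in water, so large droplets grow at the expense of small ones, yet the z-average can remain nearly level for a month. Why it does so is unresolved. Your later membranes could therefore receive coarser droplets, and get undeserved credit for retaining them.

Don't accept a constant z-average as evidence of constant feed. Use analytical centrifugation, which sorts droplets by size before detecting them, on the fresh stock and on every test day. Start with 1% v/v droplets, 2 mm cells and speeds stepped from 500 to 4000 rpm. Superimpose the volume-weighted cumulative distributions, watching their width especially, as it may change more clearly than the mean. If width, mean or coarse tail moves beyond replicate scatter, switch to fresh feed for each membrane.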